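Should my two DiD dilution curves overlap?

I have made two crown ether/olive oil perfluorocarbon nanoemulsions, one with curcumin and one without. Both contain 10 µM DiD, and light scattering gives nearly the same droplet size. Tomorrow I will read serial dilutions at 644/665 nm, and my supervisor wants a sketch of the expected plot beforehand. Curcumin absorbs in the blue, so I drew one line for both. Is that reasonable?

Best answer: Draw the curcumin line lower. A gap of over 200 nm rules out direct absorption and resonance energy transfer, but your two compounds also share a thin layer of oil and cosolvent, where concentrations can reach about ten times nominal. In this carrier, curcumin reduces DiD's signal. Static quenching, aggregation, displacement and degradation are all possible, and the mechanism is unsettled.

The evidence is too thin to predict how much lower your line will be, so measure it. Confirm that the batches had identical oil, cosolvent and processing. Resuspend them, then read triplicates neat and at 1:2, 1:4, 1:8 and 1:16 in water without changing the gain. At every dilution, divide the blank-subtracted curcumin reading by the blank-subtracted control reading. Two straight lines would not prove compatibility, because water leaves the droplets largely intact.

Then make the same pair with DiR and read at 750/780 nm. Although only two carbons longer, it is essentially unaffected by curcumin. Switch if its ratio equals 1 within the scatter between independent batches. Failing that, give each formulation its own calibration.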